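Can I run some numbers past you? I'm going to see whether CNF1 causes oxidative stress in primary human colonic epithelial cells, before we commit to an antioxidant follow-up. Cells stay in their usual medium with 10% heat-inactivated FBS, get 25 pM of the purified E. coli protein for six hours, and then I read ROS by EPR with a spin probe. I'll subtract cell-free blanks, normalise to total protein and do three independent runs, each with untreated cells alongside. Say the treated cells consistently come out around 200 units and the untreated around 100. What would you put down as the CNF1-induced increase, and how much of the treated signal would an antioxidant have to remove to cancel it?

Let's check what else goes into the treated wells. Protein purified from E. coli can carry endotoxin, and heat-inactivated serum can still help present it to cells. But CNF1 is about 114 kDa, so 25 pM is only about 3 ng/mL. Even contamination at 1% by mass would give us roughly 30 pg/mL, whereas colonic epithelial cells respond weakly to endotoxin and generally need nanograms per millilitre or much more. That is a very unlikely source of a doubling, and the storage buffer should likewise be diluted to insignificance.

Next we have the medium, serum and probe. Trace metals can oxidise the probe, and serum can scavenge radicals, but both arms share these, and matched cell-free blanks remove the cell-independent signal. For the denominator to explain the result, we would need treated samples to yield half as much protein for the same amount of cellular material. Six hours is too short for much CNF1-driven enlargement or multinucleation, and with the serum washed off before lysis, we have no reason to expect such a difference.

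So we can put down an increase of about 100 units, which is twofold, or 100% above untreated. To cancel it, an antioxidant must remove about 100 of the treated 200 units, or 50% of the treated signal. In the follow-up, we should include antioxidant-only cells and matching blanks, since an antioxidant may also lower the baseline or reduce the probe's radical directly.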